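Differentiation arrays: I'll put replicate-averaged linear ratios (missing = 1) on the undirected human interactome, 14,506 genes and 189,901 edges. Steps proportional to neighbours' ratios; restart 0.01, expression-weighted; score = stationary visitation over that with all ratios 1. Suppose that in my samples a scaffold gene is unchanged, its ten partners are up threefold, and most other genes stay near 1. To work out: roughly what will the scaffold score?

Consider what the scaffold experiences as the walk proceeds. Nearly all its visitors arrive from its ten partners. Each partner now attracts about three times its former traffic, and a visitor leaving a partner still chooses the scaffold about as often as before, because the alternatives mostly remain at 1. The scaffold therefore receives about three times as many visits without changing its own expression.

This can be made exact when there is no restart. On an undirected network, the balanced flow along an edge is proportional to the product of the ratios at its ends. A gene's stationary visitation is thus proportional to its own ratio multiplied by the sum of its neighbours' ratios. For the scaffold, that is 1 × 30, against 1 × 10 in the reference. The normalising total starts at twice the edge count, 379,802, and ten partners of average degree, about 26, add only around 1,000. Even partners with several hundred connections each would change it by just a few percent.

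Expression enters both the steps and the restarts, so the score might seem liable to echo the input and leave the scaffold near 1. That would require restarts to supply much of its traffic. Here a walker takes about 100 steps between restarts. Direct restarts deliver roughly 0.01/14,506, or 7 × 10⁻⁷, visits per step, against reference visitation of roughly 10/379,802, or 2.6 × 10⁻⁵. Only about 3% of the scaffold's baseline traffic therefore misses the threefold boost by this route.

The scaffold should score roughly 3, probably slightly below, at around 2.9. That is comparable to its upregulated partners if they have few links to each other. The score reflects its position in an upregulated neighbourhood, with the elevation supplied by its connections.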